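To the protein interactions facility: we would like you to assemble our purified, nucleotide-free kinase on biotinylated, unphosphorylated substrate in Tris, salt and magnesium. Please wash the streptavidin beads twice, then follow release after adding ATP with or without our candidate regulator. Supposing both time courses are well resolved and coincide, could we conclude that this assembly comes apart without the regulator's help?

A negative result after washing can mislead, because rinsing may carry off a loosely held restraint. In a kinase caught midway through phosphorylating its substrate, that restraint can be ADP. Its loss probably lets ATP enter unassisted, hiding regulation until ADP and magnesium are restored.

For that to happen, there must be ADP to lose. Your kinase starts empty and meets no ATP until the clock starts, so the washes cannot change its nucleotide state.

You could therefore conclude that this assembly needs no regulator for release under these conditions. We will run it as requested, normalize retained kinase to bead-bound substrate, and send you both fitted rates with their uncertainties.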